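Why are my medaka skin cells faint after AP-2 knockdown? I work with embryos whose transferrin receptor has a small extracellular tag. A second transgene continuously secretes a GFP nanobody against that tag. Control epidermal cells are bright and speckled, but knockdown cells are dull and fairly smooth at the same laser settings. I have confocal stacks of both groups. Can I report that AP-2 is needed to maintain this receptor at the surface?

Not from those images. Dull, smooth cells are just what reduced endocytosis can produce. Your controls keep swallowing labeled receptor, and enough GFP may survive inside to supply most of their brightness. Stop the uptake and you lose that contribution.

Write the steady-state total as S + SkT, where S is surface signal, k is the internalization rate constant and T is the effective lifetime of internal fluorescence. A full block removes the second term, so S must grow (1 + kT)-fold merely to break even.

Here is how to find out.

1. Fuse a red protein to the cytoplasmic tail. Spots with both colors have seen the surface, whereas purely red ones are probably biosynthetic. Include a receptor without the external tag as a binding control.
2. Find the dominant pool in normal embryos, which is the deciding measurement. Integrate green in speckles and in the diffuse signal. Then photobleach each pool using directly tagged receptor. Plasma membrane should refill by diffusion, and isolated vesicles should barely recover. Stationary surface clusters can fool you, so also compare with AP-2 and Rab7.
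3. Report overall intensity and speckle density separately. When both decline, consider impaired uptake first.
4. Inhibit dynamin acutely, with identically handled controls, and count speckles in each cell region. Their loss supports endocytic origin. Their survival does not refute it, as some uptake can continue. In that case, verify inhibition and weigh the two-color, marker and AP-2 results.
5. Exclude reduced expression and biosynthetic retention using red fluorescence, and make sure knockdown embryos still secrete nanobody.
6. Judge localization from a direct knock-in tag, because excess receptor can itself mislocalize.

Support for this interpretation comes from very little beyond worm neurons, so measure the effect in your fish. Mostly surface-resident signals, pHluorin and cold surface staining may brighten instead.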